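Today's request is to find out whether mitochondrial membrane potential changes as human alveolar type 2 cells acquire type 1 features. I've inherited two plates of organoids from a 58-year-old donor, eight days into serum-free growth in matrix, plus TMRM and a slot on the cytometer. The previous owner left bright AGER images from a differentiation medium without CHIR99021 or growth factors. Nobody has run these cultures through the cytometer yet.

Those pictures tell me nothing about getting cells out alive. Stripping the medium while inhibiting LATS can leave adult organoids tight and unhealthy, and forcing them apart could depolarize mitochondria. I might mistake that damage for differentiation.

I don't need to strip anything to induce AGER. On day ten I'll simply put 10 µM TRULI into the full growth medium, CHIR99021 included, and renew it every two or three days for a week. This approach was worked out with heregulin-1 in place of EGF, so I should check our formulation.

Even these organoids may take thirty minutes in TrypLE at 37°C. I'll pipette and look at four-minute intervals, quench when they're mostly single, and rewarm the washed cells before adding TMRM.

I'll have to gate on AGER, since the culture stays mixed, and describe the positives as mainly transitional. Neither the surface stain nor the metabolic readout is established here. Spare domes will tell me whether the epitope survives and whether an uncoupler clearly lowers the signal.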